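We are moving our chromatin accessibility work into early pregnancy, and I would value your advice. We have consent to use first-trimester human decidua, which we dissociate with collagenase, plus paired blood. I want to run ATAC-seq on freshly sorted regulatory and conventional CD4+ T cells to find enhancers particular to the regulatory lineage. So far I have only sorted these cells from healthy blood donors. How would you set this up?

Keep your CD25/CD127 scheme for the paired blood, but pilot a different one for the tissue. At term, requiring low CD127 excludes some real decidual Tregs, and low CD26 appears to identify them better. Results differ between laboratories even at term, so your earlier stage needs its own validation.

Begin with spare digest from several donors. Label it with your surface antibodies plus CD26, then fix and stain for FOXP3 and Helios. Compare a CD25-high CD26-low gate that ignores CD127 with your customary gate. For each, ask what fraction of its cells are double-positive, and what fraction of all double-positive CD4+ cells it contains. Adopt CD26 if it offers the better balance.

Make the conventional fraction broad, covering CD25-low/intermediate cells up to a margin below the Tregs. Resist removing PD-1-high cells. At term, those without FOXP3 seem to be conventional effectors, judging by their expression profiles. Excluding them would enrich your reference for resting cells, so enhancers opened by activation could be mistaken for Treg enhancers.

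Lastly, check FOXP3 and Helios in both sorted products, expecting enrichment with some contamination.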